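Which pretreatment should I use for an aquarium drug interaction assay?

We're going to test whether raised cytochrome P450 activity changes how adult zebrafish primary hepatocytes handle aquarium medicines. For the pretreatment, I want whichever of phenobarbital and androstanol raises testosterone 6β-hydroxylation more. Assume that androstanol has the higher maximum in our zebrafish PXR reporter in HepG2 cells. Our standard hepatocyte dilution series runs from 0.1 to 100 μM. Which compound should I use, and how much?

Most people would try androstanol first, going by the reporter. That picks the smaller response, because in zebrafish hepatocytes phenobarbital reaches roughly double androstanol's maximal 6β-hydroxylation. For this pair, the reporter tells you approximately how much to add, but gets the order of the peaks wrong.

Your standard series would hide this. Phenobarbital is only halfway to its maximum at around 0.9 mM, nine times your top concentration.

Seed 500,000 hepatocytes per well in 24-well plates on Matrigel (1:47) and keep them at 26°C. Run phenobarbital up to about 3 mM, and run androstanol around 20 μM with a top near 200 μM. Include solvent-only wells and a viability assay. After 48 hours, measure hydroxylation and rank the compounds by the highest activity each produces. If you later switch from testosterone to another substrate, rank them again, since inducer order can depend on the reaction.

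Plan on phenobarbital at 2–3 mM, and set the final pretreatment concentration from the top of your hepatocyte curve.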